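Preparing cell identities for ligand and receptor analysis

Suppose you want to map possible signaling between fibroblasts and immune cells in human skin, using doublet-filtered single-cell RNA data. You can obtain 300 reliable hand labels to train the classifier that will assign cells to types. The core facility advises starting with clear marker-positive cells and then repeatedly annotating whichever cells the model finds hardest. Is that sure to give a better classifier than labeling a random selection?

Yes, you can rely on it under these conditions. The procedure consistently beats random sampling on cleaned single-cell RNA data with 100 to 500 reliable labels. Some of the advantage may come from the starting cells, so follow both halves of the advice. The established gain is in classification, and proposed signaling interactions still need their own validation.

Without this procedure, random labeling gives you a weaker classifier. Softening it by selecting at the 75th percentile of uncertainty gives you one that is consistently weaker even than that. Misassigned cells can then make a ligand appear to come from the wrong type.

1. Finish doublet removal before choosing any cells. Handling contamination separately leaves you free to use the most uncertain profiles.
2. Label 20 starting cells. Visit each expected type in turn and take the remaining cell with the highest mean expression of its known markers. This aims to give the model a clear example of every type.
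3. Train a random forest on those labels, using the first 20 principal components of scaled, centered log expression. The components summarize expression compactly, and the forest supplies class probabilities.
4. Calculate −Σ p log p for each unlabeled cell and annotate the 10 with the largest values. These are the cells for which the model is most divided. The 10 lowest maximum probabilities also work.
5. Skip a pick if it is independently confirmed as a doublet or debris, because it is not a valid single-cell example. Ask a second person to review ambiguous identities, since the method's advantage is established for reliable labels.
6. Retrain after each batch, because new labels change which cells are uncertain. Repeat the selection until you have 300 labels.
7. Assign the remaining cells with the final forest, and use those identities for the ligand and receptor analysis.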